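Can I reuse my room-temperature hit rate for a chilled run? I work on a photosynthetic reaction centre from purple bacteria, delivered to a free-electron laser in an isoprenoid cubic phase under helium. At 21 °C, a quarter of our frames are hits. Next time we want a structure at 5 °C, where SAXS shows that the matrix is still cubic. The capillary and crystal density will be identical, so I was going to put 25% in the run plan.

Your hit rate could be much higher, perhaps nearly double, because the capillary alone does not set the stream's thickness. A warm stream snaps off regularly under the pulses. A chilled, stiffer one can emerge wider and gather into lumps, so each pulse crosses more crystals.

Record video at the interaction point at both temperatures with X-rays on, since offline extrusion understates the widening. Average dozens of diameters for each, and divide cold by warm to get r.

Your warm hit fraction H gives λ = −ln(1 − H) = 0.29 crystals per shot. The cold hit fraction is roughly 1 − exp(−rλ), or 44% if r turns out to be 2.

Expect a smaller share of those hits to index. The single-crystal share, −(1 − H)ln(1 − H)/H, would slip from 86% to 74%. Even so, single-crystal frames would climb from 22% to 32% of everything collected, and that is the number to plan around.

The effect has had little testing across lipids, and the formula can undershoot, so settle your figure with a short cold pilot.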